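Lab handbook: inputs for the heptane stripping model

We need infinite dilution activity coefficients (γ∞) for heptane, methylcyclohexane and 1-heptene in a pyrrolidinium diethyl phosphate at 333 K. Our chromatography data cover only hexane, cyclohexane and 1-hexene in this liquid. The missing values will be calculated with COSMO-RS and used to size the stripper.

1. Start with BP-SVP-AM1. Although cheapest, it tends to come closest for hydrocarbons in these liquids. BP-TZVP runs lower, and BP-TZVPD-FINE overshoots alkanes about tenfold.
2. Use FINE if you add alcohols, ketones or ethers, because the bias depends on family.
3. Check all three levels against our measurements, because results elsewhere are mixed. Halve separate-ion predictions unless the software already has, then keep each family's level with the smallest root mean square of ln(predicted/measured).
4. Test the stripper with γ∞ doubled and halved, because even BP-SVP-AM1 errs about twofold, usually low.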